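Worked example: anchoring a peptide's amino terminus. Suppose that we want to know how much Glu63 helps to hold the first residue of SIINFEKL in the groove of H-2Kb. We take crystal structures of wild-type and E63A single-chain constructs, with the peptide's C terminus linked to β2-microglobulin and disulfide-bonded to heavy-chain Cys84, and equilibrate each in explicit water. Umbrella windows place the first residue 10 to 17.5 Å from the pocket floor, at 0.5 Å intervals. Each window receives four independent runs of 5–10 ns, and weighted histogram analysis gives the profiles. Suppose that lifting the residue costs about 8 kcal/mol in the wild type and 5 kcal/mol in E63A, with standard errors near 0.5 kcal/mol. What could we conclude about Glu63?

The profiles measure the reversible work of moving the first residue away from the pocket floor. This includes breaking contacts, admitting water and bending the adjoining peptide. If Glu63 contributed nothing, the two costs should agree within error. Instead they differ by 3 kcal/mol, with a combined standard error of about 0.7.

The linker and disulfide could add to that work by restraining the peptide. However, they act at the opposite end of the groove, roughly 20 Å away, and the intervening Phe5 anchor helps to keep the motion local. Both constructs also carry the same restraints, so their contribution should largely cancel. To explain the result, they would have to affect the two variants differently by several kcal/mol, which is unlikely for this short lift. They would matter much more for complete dissociation.

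Slow rearrangement of side chains and water could also create a difference, since runs of 5–10 ns can retain a bias from their starting structures. Four independent runs per window and a separate crystal structure for each variant reduce that concern, although the standard errors cannot capture shared sampling or force-field errors. A rough additional uncertainty of 1 kcal/mol would alter the magnitude without erasing the effect. The direction is also chemically sensible, because Glu63 lies where it can hydrogen-bond to the first residue's serine hydroxyl and the backbone NH of the second residue.

The reasonable conclusion is that Glu63 helps to anchor the peptide's amino-terminal end, contributing about 3 kcal/mol relative to alanine in this model. If the costs represent comparable bound and lifted states, the mutation favours the lifted state by roughly a hundredfold near room temperature, although the remaining 5 kcal/mol keeps the residue seated most of the time. This is the side chain's net contribution to local anchoring, and should not be read as a single hydrogen-bond energy or a change in whole-peptide affinity.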